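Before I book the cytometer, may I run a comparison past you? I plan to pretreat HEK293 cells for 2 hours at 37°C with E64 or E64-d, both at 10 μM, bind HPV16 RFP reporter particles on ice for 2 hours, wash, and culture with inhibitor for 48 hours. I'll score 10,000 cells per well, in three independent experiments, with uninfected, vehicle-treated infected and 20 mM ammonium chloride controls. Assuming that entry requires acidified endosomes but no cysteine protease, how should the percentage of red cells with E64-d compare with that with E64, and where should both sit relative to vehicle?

On your assumption, E64 and E64-d should give about the same percentage of red cells, both close to vehicle. E64-d crosses membranes readily, whereas E64 gets in mainly by endocytosis, but better access to an enzyme the virus doesn't need won't reduce infection. Ammonium chloride should cut the percentage sharply, and uninfected cells will set your gate.

Could two days of exposure make the cells sick enough to lower RFP, particularly with the permeant ester? That would matter, since HPV needs mitosis to deliver its DNA to the nucleus. It would take a substantial loss of division or protein synthesis, though, and 10 μM is an ordinary working dose of these selective inhibitors, which HEK293 cells generally tolerate for that long. Some undigested material may build up in lysosomes, but you are scoring the positive fraction of intact cells, so slight dimming or a few lost cells would barely move the result.

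I'd book the cytometer. Expect E64-d and E64 both at roughly 100% of vehicle, within experimental scatter, with ammonium chloride far below.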